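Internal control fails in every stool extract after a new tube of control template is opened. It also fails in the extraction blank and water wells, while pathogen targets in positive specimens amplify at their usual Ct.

The new control template is almost certainly the problem. Failure in water wells that receive the control argues against stool inhibition, and normal pathogen Cts show that extraction and the master mix are working.

The causes, likeliest first, are:

1. It was diluted or resuspended incorrectly. Check the stated concentration, since the new tube may be ready to use or dried. Spin down, dissolve fully and make a fresh dilution.
2. It has degraded or stuck to the plastic. Replace it, and freeze single-use aliquots in low-bind tubes, using low-EDTA TE with carrier.
3. It is the wrong template. Match the label to your control assay.

To tell these apart, run the new stock, your working dilution, a fresh dilution and the old or another lot directly in PCR, adding concentrated stock last and away from specimens. If the fresh dilution works, discard the earlier one. If only the other lot works, ask for a replacement. If nothing works, check the dye channel and replace the control primers and probe.

Hold the negatives, and report positives only if your procedure allows it and the blanks are free of pathogen signal. If the control goes in at PCR, simply rerun the extracts. If it goes in at lysis, re-extract. In future, test each new tube before the old one runs out.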